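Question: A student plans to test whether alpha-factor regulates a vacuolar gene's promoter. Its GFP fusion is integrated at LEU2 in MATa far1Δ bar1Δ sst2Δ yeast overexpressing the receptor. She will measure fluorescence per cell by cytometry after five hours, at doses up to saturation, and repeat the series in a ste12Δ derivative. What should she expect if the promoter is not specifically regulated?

Model answer: Destruction of the pheromone during incubation is little concern, because the strain lacks the Bar1 protease. More important is that a broad stimulus is being judged through a product of the stimulated cells. Anything that helps them accumulate that product will register as activity. In mammalian cells, for example, removing the cofactors CBP and p300 can increase an introduced protein, possibly disguising its weaker binding to chromosomes.

Here the product is GFP, and pheromone is known to increase reporter per cell irrespective of promoter. She should expect a dose-dependent rise reaching roughly three- to fourfold, which disappears in ste12Δ. Deleting FAR1 prevents arrest, but neither shmooing nor this boost. An unregulated promoter will thus imitate a real target.

To tell them apart, she should treat PGK1 and TDH3 reporters at the same locus, and reporter-free cells, at each dose. After subtracting matched autofluorescence, she should divide by linear side scatter and recalculate the fold changes. Provided that this brings the constitutive controls near one, a similar value for her promoter means no detectable specific regulation.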